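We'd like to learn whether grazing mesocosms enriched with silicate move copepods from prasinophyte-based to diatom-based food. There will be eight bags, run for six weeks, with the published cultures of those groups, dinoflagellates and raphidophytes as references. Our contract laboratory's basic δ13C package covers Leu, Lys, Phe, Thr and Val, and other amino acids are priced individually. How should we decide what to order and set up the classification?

A price list could end up defining your fingerprint, so start from the distinction you need. Reference groups that are distinct on a full set of measurements may coincide on a subset, because particular pairs can hang on particular measurements. Counting how many you retain won't reveal this.

Your treatment is meant to move animals between two groups that the basic package resolves poorly. Enriched and control bags could receive similar assignments even after a large dietary change, and you would conclude that the diatoms never reached the grazers.

Pay for isoleucine. Cultured diatoms and prasinophytes overlap when it is absent, even with the other five present. If the laboratory allows only a swap, give up Lys, since the four groups separate without it. Centre cultures and copepods over whichever identical panel you buy. Before ordering, run the cultures through leave-one-out validation on each candidate panel, recentring every time, as this behaviour is documented for just one library. Choose by how often diatoms and prasinophytes are mistaken for each other, whatever the overall accuracy.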